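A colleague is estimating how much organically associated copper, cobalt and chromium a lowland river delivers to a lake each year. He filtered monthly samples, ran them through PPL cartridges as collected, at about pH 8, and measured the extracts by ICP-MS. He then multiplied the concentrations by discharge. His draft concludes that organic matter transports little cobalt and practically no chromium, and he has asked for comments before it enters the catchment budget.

The conclusion is not yet supported, because the loading pH lets most organic matter escape. Ligands are largely charged at pH 8, so their metals went into the waste bottle with them. Loading at pH 2 captures roughly four times the carbon, which more than offsets acid dissociation. His extractable loads could be about twofold higher for copper, fourfold for cobalt and tens of times for chromium. The proportions among the metals would therefore change too.

He should collect new water and proceed as follows.

1. Filter it, saving portions for organic carbon and total dissolved metals.
2. Lower the remainder to a verified pH of 2 using trace-metal-grade HCl.
3. Prepare the PPL with methanol, then 0.01 M HCl. Apply the sample slowly, staying within about 1 mmol carbon per gram.
4. Follow with two cartridge volumes of 0.01 M HCl and nitrogen drying.
5. Recover the extract in at least 5 mL methanol per gram, and weigh it to establish its volume.
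6. Fully evaporate an aliquot, dissolve it in 1 M nitric acid with rhodium as internal standard, and sonicate for 10–15 minutes ahead of ICP-MS.
7. Correct for procedural blanks, watching chromium closely, and express recovery as a fraction of dissolved metal loaded. Totals obtained with chelating resin require prior UV digestion to avoid underestimating cobalt.
8. Multiply extracted metal per litre of river water by each period's discharge volume, and sum over the year.

The approximate gains are too thinly supported to rescale his old numbers. Replicates at both pH values will show how yields and metal/carbon ratios respond locally. For copper, as for nickel, no gain should be assumed at mid-estuarine salinity.

Finally, the budget should say "metal extractable by PPL at pH 2". Around two thirds of the carbon may still escape, and acid can redistribute metals or promote chromium(VI) reduction. Inorganic spikes would help test for those artefacts.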